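A ceiling lamp in a scanner room can be completely dark and still add radio noise to deuterium images, probably because its power supply stays live. Toggling the switch misses interference common to both states. Cutting the circuit at the breaker gives the true reference.

A bacterial T7 promoter can likewise be saturated with repressor and still drive expression. The stronger the promoter, the higher this floor, so a model that assigns every repressed promoter the same background overestimates how well it shuts down.

The shared point is that a nominal off state needs measuring.

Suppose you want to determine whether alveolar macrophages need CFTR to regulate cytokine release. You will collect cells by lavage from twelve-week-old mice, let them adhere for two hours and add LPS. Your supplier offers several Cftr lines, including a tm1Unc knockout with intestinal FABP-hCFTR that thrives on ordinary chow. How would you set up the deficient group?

That convenient line also depends on an unmeasured off state. Match the parts:

| Case | Source still present | Trusted restraint | Possible error |
|---|---|---|---|
| Scanner | Lighting circuit | Wall switch | Lighting seems irrelevant |
| Bacterium | T7 promoter | Repressor | Shutdown is overestimated |
| Mouse | Human CFTR gene | Intestinal promoter | CFTR seems unnecessary |

The match is one of logic, since the cause of stray expression in the mouse is unknown.

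Learn this fact: the gut-corrected strain expresses human CFTR in marrow-derived macrophages, and reportedly in alveolar macrophages too. Rescue of function is unproven, but normal responses cannot exclude a role for CFTR. Your equivalent of the breaker is a null line without the transgene, compared with wild-type littermates. In the lavaged macrophages themselves, run one RT-PCR for the disrupted mouse region and another for human CFTR, then check protein with a cross-species antibody.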